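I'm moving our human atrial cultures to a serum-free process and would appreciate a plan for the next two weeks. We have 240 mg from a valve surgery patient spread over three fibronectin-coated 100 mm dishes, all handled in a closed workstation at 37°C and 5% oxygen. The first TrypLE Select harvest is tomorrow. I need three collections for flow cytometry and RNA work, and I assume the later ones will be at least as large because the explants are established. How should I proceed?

Have fibronectin ready before you start tomorrow, because your later collections may depend on it. The harvest itself can leave the plastic unable to hold cells, most likely by digesting the coating. With no serum to make up the loss, established explants can go on releasing cells and still yield very few.

Rinse with calcium- and magnesium-free saline, and use 1× TrypLE Select at 37°C only until the outgrowth lifts, about eight minutes at most. Dilute, collect and rinse again, keeping the tissue in place. Now put 5 mL of 10 µg/mL fibronectin in saline on each dish for 30 minutes at 37°C before replacing it with complete medium. That takes 150 µg for your three dishes. Do the same after the second harvest.

Inspect daily, as your conditions could bring near confluence in two to five days. If cells huddle around the tissue, suspect the surface first. Experience with this fix is slim and recovery is not guaranteed, so take your essential samples tomorrow and use your second-to-first count ratio to plan the rest.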